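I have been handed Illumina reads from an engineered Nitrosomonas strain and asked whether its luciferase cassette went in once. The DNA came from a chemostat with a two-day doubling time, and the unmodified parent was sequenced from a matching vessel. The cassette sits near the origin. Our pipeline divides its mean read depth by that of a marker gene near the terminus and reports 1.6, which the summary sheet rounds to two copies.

Read depth counts DNA molecules, and replicating chromosomes hold more copies of whatever is copied first. The origin-to-terminus ratio is 2^(C/τ), with C the replication time and τ the doubling time.

My instinct is to plug in a familiar fork speed, get C of about an hour, and dismiss this. But I don't know C for these cells. If replication occupies two-thirds of their doubling time, one cassette reads about 1.6. Slow growers are too thinly characterized for me to rule that out.

So I will divide cassette depth by the depth of unique sequence within 10 kb, excluding the homology arms and anything in the vector. That ratio is my copy number. The parent's native site over the same flanks gives my baseline.

Next I will plot depth along both chromosomes, checking for GC effects. Similar slopes from origin to terminus, with the cassette level with its flanks, would support one copy. I won't reuse the parent's slope as a fixed correction, because harvests may differ. If the cassette stands above its flanks, I will look for backbone reads and extra junctions.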